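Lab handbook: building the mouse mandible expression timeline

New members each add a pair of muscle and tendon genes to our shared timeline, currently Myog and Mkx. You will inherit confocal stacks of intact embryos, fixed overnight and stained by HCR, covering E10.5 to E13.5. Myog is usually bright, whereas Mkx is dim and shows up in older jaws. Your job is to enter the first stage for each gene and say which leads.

1. **Make timeline entries from HCR on fresh-frozen sections.** This matters most, because whole mounts may register a dim facial gene late and put the pair in a false order.
2. **Revisit every age with an unstained jaw.** Such blanks remain unverified however much probe was used and however good the ribs look.
3. **Freeze heads unfixed in OCT, then cut a complete 12–20 µm series.** Gaps could hide a small early domain.
4. **Fix slides for about 15 minutes in cold 4% paraformaldehyde, pass through ethanol, rinse, and apply both probes at 4–16 nM after prehybridization.** Staining together compares the genes in the same tissue.
5. **Score adjacent sections from several embryos against no-probe slides at fixed settings.** Autofluorescence can resemble faint expression.
6. **Step back in age until the mandible is negative.** Otherwise, you know only the latest possible onset.
7. **Record the preparation, and mark ties as unresolved.** Detection depends on technique. Our rule rests on limited evidence for Scx, so note whether your sections disagree with the inherited stacks.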